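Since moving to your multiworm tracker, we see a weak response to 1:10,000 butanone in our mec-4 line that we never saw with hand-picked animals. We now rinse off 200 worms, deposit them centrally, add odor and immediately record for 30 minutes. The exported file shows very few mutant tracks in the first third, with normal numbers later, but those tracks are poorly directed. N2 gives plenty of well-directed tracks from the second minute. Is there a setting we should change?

I would change when you add the odor before changing a setting. Rinsing makes mec-4 animals clump for about 15 minutes, which picking avoids. While they sit in a central clump, the tracker cannot resolve them. By the time they leave, a small dose of volatile butanone may have spread out, or they may have adapted to it. N2 sets off early and meets a fresh gradient, so recording longer or dropping the early frames will not make the comparison fair.

Look first at the opening ten minutes of video, or watch a new plate:

- If the mutants are clumped or still, load 50 to 100 in a few microliters and wick away the buffer. Wait 15 minutes, or longer if your line needs it to disperse, then add freshly diluted butanone and record. Give N2 the same wait, and compare animals starting at similar distances from the odor.
- If they are separate and crawling but have no tracks, relax any minimum displacement, speed or duration filters. mec-4 animals tend to be lethargic, so also check that slow worms are not being absorbed into the background image, then reprocess both strains identically.

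The late start may not explain all of the poor orientation. To check, run both strains with odor added either at loading or after dispersal, using at least three plates each. Include N2 loaded onto plates spotted ten minutes earlier. If that N2 is also poorly directed, and the mutants recover with fresh odor, the aging gradient explains your result. Compare speed and heading over the same interval after odor addition, because a whole-recording average compares early N2 tracks with late mutant ones.

If the mutants still won't disperse, go back to picking 20 to 30 of each strain onto the tracker plates, via an empty plate to shed food. Such small groups are noisy, so run extra plates. I would only suspect a real butanone defect if they move well in a fresh gradient and still orient poorly.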